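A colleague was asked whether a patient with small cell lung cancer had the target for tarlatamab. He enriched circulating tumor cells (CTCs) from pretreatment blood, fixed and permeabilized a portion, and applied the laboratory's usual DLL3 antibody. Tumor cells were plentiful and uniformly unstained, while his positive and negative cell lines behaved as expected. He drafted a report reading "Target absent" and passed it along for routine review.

"Target absent" could steer a potential responder away from treatment. Tarlatamab binds the extracellular domain of DLL3, but some diagnostic antibodies recognize the cytoplasmic tail. Altered splicing can apparently remove that epitope from a tumor that remains sensitive to the drug. Cell lines give no warning because they do not report the patient's splicing, and a larger cell count cannot restore a missing epitope.

The work should be completed as follows.

1. Look up the antibody's epitope, because the meaning of the negative depends on it. Prefer a reagent matched to the drug's site, validated with the fixation in use.
2. Enrich by depleting blood cells, and save material for RNA. Count DLL3-positive cells lacking leukocyte markers even when they have no epithelial staining.
3. Set background with healthy donor blood, then divide DLL3-positive CTCs by all CTCs. The 25% cutoff is provisional and needs revalidation with any new antibody.
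4. If the negative came from a tail antibody, stain a second pretreatment portion for the extracellular domain, preferably unpermeabilized. Also amplify and sequence the tail-encoding region of the transcript alongside a control that stains positive. Overall RNA abundance will not identify the isoform.
5. Read the findings together. Extracellular signal plus altered tail splicing points to a false negative. No signal from either domain, with scant transcript, points to low expression in the sample.

Pending those checks, a tail result should read, "DLL3 cytoplasmic epitope not detected on CTCs. The extracellular domain is untested and drug binding is undetermined. Low expression and a splice variant both remain possible."

Low staining is still generally a poor sign. The splicing explanation is unproven, its frequency is unknown, and this workup lacks clinical validation. Even an antibody sharing the drug's epitope can miss faint expression or unsampled tumor sites. The present slide alone does not justify withholding treatment.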